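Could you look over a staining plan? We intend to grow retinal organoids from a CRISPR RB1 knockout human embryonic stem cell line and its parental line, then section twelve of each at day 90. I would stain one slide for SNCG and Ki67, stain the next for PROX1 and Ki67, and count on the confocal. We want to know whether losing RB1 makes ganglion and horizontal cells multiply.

Add a cone marker to both slides. Dividing cone precursors in RB1-null organoids express SNCG and PROX1, so your pairs would score them as dividing neurons. Those counts rise even as the ganglion and horizontal shares fall in single-cell sequencing.

Try RXRγ first. It has not been validated for correcting counts, so confirm that it labels the tumor-like cells and spares ganglion and horizontal cells in the parental line. If it fails, try CRX or OTX2.

Each section needs DAPI, Ki67, SNCG or PROX1, and the cone marker together, because the next slide cannot identify a cell on this one. Take z-stacks and read all four channels cell by cell. Count SNCG+ or PROX1+ cells lacking the cone marker as candidate neurons, and tally those carrying it separately. Use a further panel with VSX2 to flag cycling candidates that are likely progenitors.

Report the cone-positive share of each lineage stain, Ki67 within each class, and numbers per organoid, since tumor growth dilutes percentages. Base your genotype comparison on the cone-negative candidates, with likely progenitors listed apart.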